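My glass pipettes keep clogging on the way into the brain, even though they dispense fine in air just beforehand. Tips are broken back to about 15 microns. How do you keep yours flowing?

The likeliest culprit is dura or blood plugging the tip on entry. Nick the dura with a 30 gauge needle, let any bleeding stop, rinse, and go in through a drop of saline. If the surface dimples, the opening isn't clear yet.

If it still clogs, try these in order:

- Open the tip to 20 to 30 microns and bevel it at about 30 degrees if you can, since blunt ends tend to core tissue.
- Keep the tip wet, because it can dry shut while you set coordinates. Test it immediately before entry.
- Lower at about 1 mm per minute, go 50 microns past the target and pull back to make a pocket. Slight positive pressure during descent also helps, if you can tolerate label along the track.
- Spin the solution for a minute and load from the top to avoid aggregates.

Look at a failed tip under the scope. A red or translucent plug suggests blood or tissue, while a crust suggests drying. If it's clean and your system is oil-filled, look for bubbles or a leaky seal, which can mimic a clog.

If one blocks at depth, withdraw, touch it with a wet swab and eject into saline, or swap in a spare. Forcing it clear in the brain can dump the whole load.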